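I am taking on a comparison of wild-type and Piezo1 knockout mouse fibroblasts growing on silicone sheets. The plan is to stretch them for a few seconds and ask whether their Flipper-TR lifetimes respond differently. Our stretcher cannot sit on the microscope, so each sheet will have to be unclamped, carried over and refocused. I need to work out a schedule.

The transfer worries me most, since two lines that have both recovered would look alike. Stopping the response at the bench is worth trying. Suspended MCF-7 cells stained alive keep a raised lifetime when fixed about a minute after compression, and lose it if fixation waits ten minutes more.

Will attached fibroblasts keep a tension signal too? My guess is that they will, but each genotype needs its own check on silicone. I will put live-stained cells in 1× or 0.5× PBS, imaging one set live and fixing another at the same moment. Releasing a stretch could lower tension, so I will include a hyperosmotic condition to check that direction.

For the experiment, each line would get an unstretched sheet, one fixed at one minute and one fixed ten minutes later. All would receive 4% paraformaldehyde for 15 minutes at room temperature, and I would compare changes relative to each line's fixed control.

If fixed shifts follow live ones in both lines, I will use this schedule. Otherwise I will arrange stretching on a microscope.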